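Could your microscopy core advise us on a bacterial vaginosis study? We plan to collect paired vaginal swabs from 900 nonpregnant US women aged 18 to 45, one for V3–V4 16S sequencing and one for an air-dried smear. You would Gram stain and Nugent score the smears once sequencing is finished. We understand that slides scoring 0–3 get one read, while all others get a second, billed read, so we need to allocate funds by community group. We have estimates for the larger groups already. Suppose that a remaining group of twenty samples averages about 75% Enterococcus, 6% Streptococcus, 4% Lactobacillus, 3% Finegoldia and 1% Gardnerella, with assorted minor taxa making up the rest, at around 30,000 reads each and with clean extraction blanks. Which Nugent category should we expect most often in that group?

My first thought is intermediate, because few lactobacilli and few Gardnerella-like rods suggest a score near 4. But Nugent scoring counts shapes per field, so I need to picture the slide.

Could the Enterococcus be a reagent artifact? Clean blanks argue against that, although 30,000 reads say little about bacterial load. Could these smears score 7–10? That needs plenty of small Gram-variable or curved rods, which this profile does not supply. Cocci themselves earn no points.

Does 4% Lactobacillus mean none visible? Taking read shares as rough cell shares, a field of 200 bacteria holds 200 × 0.04 = 8 lactobacilli, worth one point, and 200 × 0.01 = 2 Gardnerella, worth two. That totals 1 + 2 = 3. With only 20 bacteria, I get 20 × 0.04 = 0.8 and 20 × 0.01 = 0.2 per field, scoring 3 + 1 = 4. Even perfect reading therefore puts this group near the billing boundary, and samples lacking lactobacilli would score at least 4.

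Then I consider the dominant organism. Enterococci are Gram-positive and often elongated, and pairs or short chains can resemble short rods. There is a risk that some get counted as lactobacilli, and even a small fraction would outnumber the real ones and lower the score. Overdecolorized cells could push it upward, but a properly controlled stain makes that less likely. A low score could thus appear without a Lactobacillus-dominated community, and it would receive no second read.

I would expect 0–3 most often, with roughly 55% confidence, and nearly all the rest at 4–6. I would budget this group as mostly single reads, while holding a reserve for up to twenty second reads, since the call is close and the group is small.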